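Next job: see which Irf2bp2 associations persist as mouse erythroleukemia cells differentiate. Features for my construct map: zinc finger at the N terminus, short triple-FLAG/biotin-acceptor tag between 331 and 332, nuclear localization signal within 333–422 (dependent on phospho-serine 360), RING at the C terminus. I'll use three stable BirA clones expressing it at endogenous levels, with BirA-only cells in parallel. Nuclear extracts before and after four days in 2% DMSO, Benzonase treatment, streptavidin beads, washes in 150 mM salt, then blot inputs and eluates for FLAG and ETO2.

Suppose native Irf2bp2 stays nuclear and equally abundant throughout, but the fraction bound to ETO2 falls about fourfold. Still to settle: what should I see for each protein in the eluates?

I picture newly made Irf2bp2 folding its terminal domains, being biotinylated by BirA, and needing phosphorylation at serine 360 to enter the nucleus. Could the tag obstruct that? It borders the annotated 333–422 region, but sits nearly thirty residues from the critical serine and removes nothing. Importins and kinases generally read short, accessible motifs, so a flexible insertion that far away is unlikely to matter. Import would have to fail badly, or change with differentiation, to distort my comparison, and FLAG in the nuclear inputs would reveal either. The zinc finger and RING remain intact, and both tags can work internally.

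Next I follow the complex through extraction and washing, where dilution could let ETO2 dissociate. Washes at 150 mM salt are mild, and Benzonase removes nucleic acid bridges while sparing protein contacts. Some loss is likely, but I see no reason for it to differ enough between samples to hide a fourfold change. Four days in DMSO remodels the cells, yet with bait at endogenous levels I expect it to track the native protein.

I should therefore see a FLAG band of about equal strength in the eluates before and after differentiation, and an ETO2 band that falls to roughly a quarter, normalized to recovered FLAG, in all three clones. BirA-only eluates should show no tagged bait and little or no ETO2. The ETO2 inputs will tell me whether reduced ETO2 abundance could account for the lost association.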